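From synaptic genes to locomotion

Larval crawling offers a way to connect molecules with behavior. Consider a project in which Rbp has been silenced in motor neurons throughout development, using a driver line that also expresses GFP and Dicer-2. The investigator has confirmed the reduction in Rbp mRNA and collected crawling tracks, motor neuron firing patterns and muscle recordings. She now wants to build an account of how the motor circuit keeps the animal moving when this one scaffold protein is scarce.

Any account of compensation depends on knowing what the circuit has lost. Prolonged Rbp RNAi can leave only about half the normal unc-13 mRNA, with synaptic Unc-13A approaching the level left by direct knockdown. The cac and Rim transcripts can fall too. Verifying the target and its predicted off-targets therefore cannot establish that only one protein is scarce.

1. Treat functional partners as primary measurements. Assay unc-13 first, then cac and Rim, alongside Rbp. Include stj if material permits.

2. For firing and behavior, add Shaker, Shab, Hk, qvr and SKIP, whose decline could raise excitability. Use eag or para to watch for a general fall in expression.

3. Assay both GFP and Dicer-2, since equal reporter levels do not guarantee equal Dicer-2.

4. Sort neurons from knockdown animals and from controls with the same driver, transgenes and insertion site, ideally expressing a non-targeting hairpin. Run the panel on an unc-13 knockdown as well, to benchmark the loss and test reciprocity.

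5. Express each transcript as E^(control Ct − knockdown Ct), where E is the fold amplification per cycle. Divide by the geometric mean of this term for stable references such as αTub84B and EF1α. Set sample size from biological variation so that a 30–50% reduction is resolvable. Impose no rigid cutoff, because losing half a transcript can accompany losing most release.

6. Accept a partner as preserved only when its confidence interval excludes a meaningful decrease. Verify reductions by summing immunostaining intensity within each Brp-marked active zone.

7. Where partners fall, describe crawling as the response to a combined perturbation. A mutant or non-overlapping hairpin helps distinguish coupling from off-target silencing, while restoring the partner separates contributions.

The evidence for these changes rests on one neuron class and lacks rescue, and some may reflect genetic background or RNAi itself. Build the circuit account on the losses measured in the animals at hand.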